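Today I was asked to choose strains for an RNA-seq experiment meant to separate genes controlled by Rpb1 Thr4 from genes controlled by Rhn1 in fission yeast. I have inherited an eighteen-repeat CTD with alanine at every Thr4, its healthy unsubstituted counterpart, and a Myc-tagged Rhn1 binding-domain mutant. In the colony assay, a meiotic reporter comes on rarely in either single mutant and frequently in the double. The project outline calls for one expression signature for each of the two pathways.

Two signatures presuppose two pathways, so what supports that? Only synergy on eighteen repeats, when native Rpb1 has 29. I am looking at a triple mutant, and its healthy parent cannot tell me what shortening does once both other functions are impaired. I could end up labeling a length effect as a pathway.

Before sequencing, I need a synthetic, fully substituted 29-repeat allele at the endogenous locus and, above all, its double with Rhn1. Checking the single alone would miss the problem. I will score all eight length, site and partner combinations with replicate uncertainty. Given negligible background and singles a and b, I will compare each double with a + b − ab for independence and max(a, b) for epistasis. I also want tagged wild-type Rhn1 with each array, a second phenotype, and a sensitized test of shortening.

Native-length epistasis would have me look for one shared signature. Continued synergy would make two plausible, though partial-function alleles could still share a pathway. Such reversals are sparsely documented, so I will assume neither outcome and sequence the full-length set.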